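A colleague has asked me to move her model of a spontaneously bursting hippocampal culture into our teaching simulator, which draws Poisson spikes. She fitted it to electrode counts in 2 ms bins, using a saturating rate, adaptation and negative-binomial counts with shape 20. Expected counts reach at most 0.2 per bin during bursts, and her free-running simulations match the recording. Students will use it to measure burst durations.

Would changing the sampler stretch the bursts? That is a risk when the mean count λ approaches or exceeds the shape r, because extra runs of zeros then seem to end saturated firing. Removing them leaves frequent, longer bursts. Here, though, λ peaks at 0.2 and r is 20, so the variance ratio, 1 + λ/r, never exceeds 1.01. Her counts are effectively Poisson already. I will copy the parameters unchanged, use the built-in generator, and make my usual check of simulated durations and intervals against the recording.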